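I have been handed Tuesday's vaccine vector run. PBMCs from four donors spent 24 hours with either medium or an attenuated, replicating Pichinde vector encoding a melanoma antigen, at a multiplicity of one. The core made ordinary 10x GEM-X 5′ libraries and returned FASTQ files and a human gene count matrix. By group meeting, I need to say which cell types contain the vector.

My first thought is to repeat this with custom primers, since Pichinde RNAs lack poly(A) tails. But the kit's oligo-dT captures them readily anyway, so the reads should already be in my files. The matrix omits them because its reference was human only.

I will append the NP, GP, L, Z and antigen coding sequences as annotated genes and realign everything. Then I will divide cells with any vector count by total cells, per donor and type. I expect roughly a third of monocytes, few lymphocytes and nothing in the medium controls.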